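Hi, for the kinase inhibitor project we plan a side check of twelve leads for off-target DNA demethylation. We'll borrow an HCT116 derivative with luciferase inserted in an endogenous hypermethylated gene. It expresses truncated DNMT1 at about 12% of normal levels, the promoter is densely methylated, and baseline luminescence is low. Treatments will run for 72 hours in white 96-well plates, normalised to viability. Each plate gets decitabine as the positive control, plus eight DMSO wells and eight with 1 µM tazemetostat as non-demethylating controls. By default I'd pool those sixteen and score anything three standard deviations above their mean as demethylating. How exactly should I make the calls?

Pooling works only if tazemetostat and DMSO give the same luminescence. Tazemetostat inhibits EZH2 and does not directly demethylate DNA, and a densely methylated promoter would usually stay silent under it. But these cells have about an eighth of normal DNMT1, so silencing may lean more heavily on H3K27 methylation. A low baseline does not tell me which mechanism is holding the gene off. A 1 µM dose is ample to inhibit EZH2, and 72 hours allows roughly three divisions to dilute the mark. I cannot be sure this locus will respond, but it has both the exposure and the time.

How much would that matter? Suppose DMSO reads 1 with a standard deviation of 0.15, giving a cutoff of 1.45. If tazemetostat reads just 3, the pooled mean becomes 2 and the standard deviation about 1, pushing the cutoff to about 5. A lead causing fourfold induction would be called clean, while a strong decitabine response could still make the plate look sound. Such a response to tazemetostat would also suggest that light can appear without demethylation, as it might with kinase inhibitors that alter chromatin or transcription.

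Viability normalisation handles moderate differences in cell number. It cannot restore the divisions needed for passive demethylation, so I would regard a negative at a strongly cytostatic dose as uninformative. Eight DMSO wells give a rough estimate of the variance, but enough for a side check of twelve compounds.

Pooling carries a real risk of hiding active leads, and luminescence alone could mislabel others. I will set each plate's cutoff at three standard deviations above the DMSO mean alone, require decitabine to clear it comfortably, and report tazemetostat separately. Leads above the cutoff will count as reporter reactivators, and I will call them demethylating only if targeted bisulfite sequencing shows loss of methylation at the promoter.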